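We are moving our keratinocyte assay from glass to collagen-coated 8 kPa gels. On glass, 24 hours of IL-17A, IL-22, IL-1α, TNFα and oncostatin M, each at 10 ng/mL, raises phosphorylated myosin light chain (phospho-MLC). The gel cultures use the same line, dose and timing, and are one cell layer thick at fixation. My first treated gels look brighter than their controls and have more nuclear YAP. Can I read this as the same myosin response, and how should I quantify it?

Yes, you can. The direction becomes a concern when monolayer findings are extended to stratified epidermis, where these cytokines can lower phospho-MLC within a day, possibly because the upper cells rely on junctions that inflammation weakens. Your cultures are a single layer attached to matrix. Such cells show the increase across roughly 0.5–50 kPa, so the ordinary comparison is appropriate.

Stain treated and untreated gels together and image them with identical settings. Choose fields without looking at the phospho-MLC channel, measure mean intensity over the cell-covered area, and subtract background. Average the fields for each gel, then divide the treated value by its matched gel control. Repeat with independent cultures and report the ratio with its uncertainty. Give the glass cultures their own controls, since the size of the response may differ.

Report YAP separately as background-subtracted nuclear intensity divided by adjacent cytoplasmic intensity. Like junction disruption, it does not establish higher phosphorylation, but you have stained for that directly. If the replicates agree, conclude that the cytokines increase phospho-MLC in your monolayers on both substrates.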